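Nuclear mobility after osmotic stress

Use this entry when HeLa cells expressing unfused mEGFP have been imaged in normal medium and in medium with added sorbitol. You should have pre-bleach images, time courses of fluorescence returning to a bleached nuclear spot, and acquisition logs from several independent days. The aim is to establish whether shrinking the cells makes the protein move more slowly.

1. Take the bleach duration and imaging delay from the logs, because treating bleaching as instantaneous underestimates the diffusion coefficient, D.

2. Simulate diffusion and bleaching with those timings in a sealed nuclear outline, starting from uniform fluorescence. Adjust bleach strength to reproduce the first post-bleach image, and normalise like the data so that the curves are comparable.

3. Fit one component in each medium first. Some labs detect slowly moving free fluorescent protein and others do not, so check your own cells.

4. Average the residuals over nuclei and examine the first frames. A slow pool of a few percent bleaches disproportionately and can lower the fitted D substantially while leaving only a slight mismatch.

5. Try two pools, starting at 50 µm²/s, 1 µm²/s and a slow fraction of 0.05, and include the tail. Retain the second only if it removes a reproducible mismatch, since extra parameters also fit noise.

6. Report fast D and pre-bleach slow fraction separately, resampling days for confidence intervals. Sorbitol could change either without changing the other.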